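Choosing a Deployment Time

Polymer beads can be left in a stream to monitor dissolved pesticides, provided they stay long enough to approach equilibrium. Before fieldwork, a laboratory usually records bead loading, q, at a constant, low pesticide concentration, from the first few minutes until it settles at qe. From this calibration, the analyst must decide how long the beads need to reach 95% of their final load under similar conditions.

The waiting time depends on the slow end of the curve. However, beads often load rapidly at first, as diffusion layers form within them. Fitting q = qe[1 − exp(−kt)] blends the two stages and can make k several times too large, even around ten times, despite an attractive fit. The beads would then be collected too soon.

Discard the (0,0) point and fit q = qe − (qe − q0)exp(−kt), estimating q0 along with the other parameters. Both changes matter, because a retained origin pulls the intercept down again. The required time is then

t95 = ln[20(qe − q0)/qe]/k.

Where measurements capture the fast stage, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] by numerical integration from zero, with r0 the initial rate and τ its relaxation time. Keep parameters positive. If different starting values consistently remove the early misfit, read t95 from this curve. Independent support for the model is limited, so confirm the schedule by leaving some beads out longer.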